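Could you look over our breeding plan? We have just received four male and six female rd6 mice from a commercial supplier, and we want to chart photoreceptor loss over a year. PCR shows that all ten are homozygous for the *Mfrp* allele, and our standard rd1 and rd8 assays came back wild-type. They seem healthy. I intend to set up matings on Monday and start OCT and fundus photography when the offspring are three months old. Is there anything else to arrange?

Confirming rd6 and ruling out rd1 and rd8 is the standard routine, but it leaves most of *Pde6b* unexamined. Your rd1 assay targets exon 7 and will call a mouse wild-type even if it has rd10 in exon 13. Commercially obtained rd6 animals can have that allele. Carriers show no detachment, yet about one in four pups from two carriers will lose the outer nuclear layer by six weeks. Your curve would then badly overstate what MFRP loss does.

1. Hold Monday's matings until you have an rd10 result for all ten. Run a separate PCR for exon 13 and Sanger sequence the product. Look at c.1678 in the coding-strand trace yourself. A single C peak is normal, a double C/T peak is a carrier, and a single T peak is a homozygote.
2. Mate only the rd6 homozygotes that are normal at rd1, rd8 and rd10. Should you need a carrier, put it with a noncarrier and genotype the pups. About half will be free of rd10.
3. Bank the founders' DNA, and apply the same four tests to future arrivals.
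4. Bring the first OCT forward to four weeks and repeat it at six. Expect a thinned but present outer nuclear layer. If some pups have detachment or drastic thinning, suspect a second mutation. Do not rely on white fundus spots, which appear with or without rd10. Keep checking subsequent generations, because a recessive allele can skip the first.
5. If outliers defy the panel, sequence whole genomes of affected and unaffected relatives to about 30-fold depth. For an affected-by-unaffected mating with mixed pups, look both for variants homozygous in affected and heterozygous in unaffected mice, and for variants heterozygous in affected and absent in unaffected mice. Verify coding candidates in additional animals.

This is known from only one colony, and the allele may not have entered at the supplier. Ten extra amplicons will answer the question for yours.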